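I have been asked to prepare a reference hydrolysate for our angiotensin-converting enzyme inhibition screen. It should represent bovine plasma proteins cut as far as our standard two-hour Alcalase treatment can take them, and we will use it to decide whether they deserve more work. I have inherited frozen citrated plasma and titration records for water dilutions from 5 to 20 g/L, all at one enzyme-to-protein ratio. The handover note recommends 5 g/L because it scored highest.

That run only beat others containing the same salts and anticoagulant per gram of enzyme. It could still be about a third below what the proteins can reach, and I might reject them on an underdigested sample.

I will therefore dialyse most of the plasma first, using 14 kDa tubing and cold distilled water, refreshed until conductivity stays at about 1 µS/cm. The concentration on the label will then be wrong, so I need another protein assay before calculating dilutions or enzyme additions.

Since the effect is known from little more than one plasma source, I will digest dialysed and untreated portions at both 5 and 20 g/L. I can compare base consumed per gram of protein and confirm any difference by measuring free amino groups.

Even if the dialysed runs come out level, their peptides may differ. Low loading may favour smaller peptides and stronger inhibition in vitro. I will stop both at a matched degree of hydrolysis, compare sizes and activity, and then choose the reference.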